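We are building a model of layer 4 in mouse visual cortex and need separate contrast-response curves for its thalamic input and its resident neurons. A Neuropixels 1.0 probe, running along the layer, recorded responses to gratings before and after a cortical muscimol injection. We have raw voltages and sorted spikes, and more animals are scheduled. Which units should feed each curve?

The usual approach takes only drug-resistant units as input, but thalamic axons can also slow sharply, so many enter the wrong curve.

Consider how the rates arise. Write each as r(after) = f × r(before). Muscimol inhibits local cell bodies directly, leaving f near 0.02. Axonal spikes start in the thalamus, which suggests f = 1, but only if the drug affects neither thalamic drive nor the terminals. Lost cortical feedback and presynaptic GABA-A receptors are possible, untested reasons why f can instead approach 0.2. The usable signal is therefore an axon's roughly tenfold advantage over nearly silent neighbors.

Poorly inhibited local cells also have elevated f, so independent evidence is needed. Keep small, multipeaked clusters and average their raw spikes across channels. Require a brief spike, then a second peak exceeding 1 ms and 10 channels. Among stable waveforms, those combining this shape with residual firing are putative inputs. Confirm that thalamic silencing stops them, omit ambiguous units, and fit both curves to predrug responses.

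Laboratories disagree about this suppression, so estimate f from your own confirmed axons.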